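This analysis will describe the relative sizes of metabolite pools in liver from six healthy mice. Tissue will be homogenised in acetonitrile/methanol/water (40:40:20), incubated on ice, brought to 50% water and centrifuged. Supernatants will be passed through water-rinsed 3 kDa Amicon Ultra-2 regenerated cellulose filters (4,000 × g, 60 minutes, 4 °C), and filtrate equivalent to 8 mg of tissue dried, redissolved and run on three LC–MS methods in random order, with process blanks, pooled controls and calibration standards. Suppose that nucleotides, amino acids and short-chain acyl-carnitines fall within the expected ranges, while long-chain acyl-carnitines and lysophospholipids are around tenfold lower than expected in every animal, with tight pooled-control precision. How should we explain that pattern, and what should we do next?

We will first consider what the low compounds share. Long-chain acyl-carnitines and lysophospholipids belong to different pathways, but both carry a long hydrophobic tail, whereas the compounds within range are water-soluble. A tenfold deficit that follows this property in six healthy animals points to sample preparation.

These molecules are only about 400–600 Da, but the filter's cutoff describes size exclusion and does not guarantee their passage. In 50% water they can adsorb to the membrane or plastic housing, or stay bound to retained protein and lipid aggregates. Such losses could be large and would spare short-chain acyl-carnitines, as observed. Incomplete extraction or poor redissolution could give the same pattern, so the filter is a leading suspect that needs testing.

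Our controls would not exclude any of these losses. Pooled controls demonstrate precision even when every sample has lost the same fraction, blanks reveal contamination, and standards that bypass preparation say nothing about recovery.

We will therefore split one extract into filtered and unfiltered portions, and add labelled long-chain standards before extraction, before filtration, before drying or after redissolution to locate the loss. If filtration is responsible, we will measure these classes in an unfiltered, organic-rich extract with class-matched internal standards.

The low values should be treated as probable under-recovery, and both classes withheld from the pool-size comparison until remeasured with verified recovery. They would not be evidence of small pools in liver.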